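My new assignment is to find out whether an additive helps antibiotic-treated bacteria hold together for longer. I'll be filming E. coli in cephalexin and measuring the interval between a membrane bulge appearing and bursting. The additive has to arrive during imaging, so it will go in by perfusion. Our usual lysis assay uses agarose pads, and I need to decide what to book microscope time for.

I should start from the sentence I hope to write, which is that the additive delayed rupture by so many minutes. For that to hold, the two groups must differ only in the additive. Perfused cells and cells on a pad don't meet that requirement.

The difference matters in this assay. With MG1655 in LB, 50 μg/mL cephalexin and 37°C, pad bulges last about three minutes, and perfused ones last longer on average even in unsupplemented medium. An additive that did nothing could therefore look useful. Probably the extra time comes from bulges that the flow detaches, which can linger without growing, although the chamber's confinement, medium renewal and drug delivery could affect attached ones too. A control that shares the device covers me whichever it is.

My first booking, then, is for a pair of perfusions. Both will have the same device, flow rate, cephalexin and medium switch, and only one will receive the additive. I'll score them by the same rule and take the treated mean minus the flow-only mean as the effect.

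I also want to know how our own rig behaves. I'll divide a single culture between a pad and the device, with identical medium and antibiotic and no additive, and then repeat the comparison. If they differ consistently, I can tell the group that pads won't do as controls for perfused work.

Should the device give longer times, the first thing I'll try is a separate category for detachment. I'll write down when each bulge leaves its cell and put the detached fraction beside the lifetimes for every condition, because watching a free bulge survive isn't the same as watching its parent survive. I can't count on that to reconcile the device with pads.

I'll ask for enough microscope time to pair every additive run with a flow-only run.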